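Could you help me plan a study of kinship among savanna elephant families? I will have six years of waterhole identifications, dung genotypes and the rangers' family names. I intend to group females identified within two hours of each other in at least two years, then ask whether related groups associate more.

Your rule never counts time apart. In one sperm whale population it can hide mergers and subdivisions, so check for these in elephants. Keep the rangers' names, and compare yearly same-day sighting rates within and between named families that the rule joins, excluding mother–calf pairs. Much lower rates between families show a gap, though either separation or incomplete sightings could explain it. As a first approach, label persistent subsets and date steady mergers. One related, merging pair can drive a weak trend, so repeat your between-group kinship test without any such pair.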